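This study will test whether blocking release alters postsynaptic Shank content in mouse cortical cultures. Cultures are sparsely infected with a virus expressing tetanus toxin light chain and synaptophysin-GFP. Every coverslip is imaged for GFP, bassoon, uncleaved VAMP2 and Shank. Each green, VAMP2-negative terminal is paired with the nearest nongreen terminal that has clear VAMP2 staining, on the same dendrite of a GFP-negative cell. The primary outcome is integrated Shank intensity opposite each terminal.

Most analysts would begin with a paired comparison of silenced synapses and their neighbors, and that will be our primary analysis.

Such a comparison becomes unreliable when absence of GFP is the only evidence that a neighbor is unaffected. Toxin expressed below the reporter's detection limit can still cleave VAMP2, which puts silent terminals among the controls and pulls the difference toward zero. Green terminals in reporter-only sister cultures are then the appropriate controls. In this study, every control terminal must show uncleaved VAMP2 to enter a pair. Terminals silenced without visible GFP are therefore already excluded, and the primary comparison needs no separate control cultures or contamination adjustment.

Pairs will be selected with the Shank channel hidden. We will subtract local background, calculate the silenced-minus-control difference for each pair, and average these differences within each coverslip. We will report the mean difference and its 95% confidence interval from a model that accounts for culture preparation. A narrow interval around zero will be read as evidence against a large local effect on Shank.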